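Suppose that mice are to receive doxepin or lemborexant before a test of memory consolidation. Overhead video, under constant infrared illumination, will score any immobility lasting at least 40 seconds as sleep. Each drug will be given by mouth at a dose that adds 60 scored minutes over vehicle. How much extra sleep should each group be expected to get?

Poor tracking in darkness is the usual worry, but the infrared lighting takes care of that. More important is that the treatments may differ in a behaviour which the scoring rule confuses with its target. A group rich in such a behaviour receives an inflated value. Biodiversity maps suffer likewise: they infer rarity from small recorded ranges, so sites with many poorly documented species become false hotspots.

Here, an awake but inactive mouse corresponds to the widespread but seldom collected species. A sedating antihistamine may produce many such intervals. Suspect, therefore, that the doxepin group will gain less than 60 minutes, and less than the lemborexant group. A memory difference caused by sleep length could then be misread as independent of it.

Piezoelectric cages, which also rely on stillness, overestimate sleep especially under doxepin, probably by including quiet waking. Equal gains in those cages do not prove equal duration, and video needs its own check. Film a subset during EEG/EMG recording under vehicle and both drugs, at the planned doses and time. For each treatment, define bias as video sleep minus EEG sleep. The true gain is 60 minutes − (drug bias − vehicle bias). Exclude duration only after the EEG gains are shown to match.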